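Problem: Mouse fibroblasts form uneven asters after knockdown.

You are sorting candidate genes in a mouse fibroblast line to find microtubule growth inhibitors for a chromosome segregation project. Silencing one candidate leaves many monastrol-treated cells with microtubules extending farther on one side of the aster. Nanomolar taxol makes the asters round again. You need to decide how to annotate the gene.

Action: Annotate it as affecting spindle microtubule dynamics and leave "inhibitor" off. Removing a protein that builds microtubules can give this same appearance, taxol response included.

To classify it, chill cells for an hour, rewarm, and follow spindle volume from time zero against controls. Separately, add the purified protein to tubulin. Call it an assembly promoter if knockdown delays recovery and the protein increases polymer, or an inhibitor if both go the other way.

This warning has narrow support from human cells, and findings elsewhere are inconsistent, so verify it in your fibroblasts with both tests.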